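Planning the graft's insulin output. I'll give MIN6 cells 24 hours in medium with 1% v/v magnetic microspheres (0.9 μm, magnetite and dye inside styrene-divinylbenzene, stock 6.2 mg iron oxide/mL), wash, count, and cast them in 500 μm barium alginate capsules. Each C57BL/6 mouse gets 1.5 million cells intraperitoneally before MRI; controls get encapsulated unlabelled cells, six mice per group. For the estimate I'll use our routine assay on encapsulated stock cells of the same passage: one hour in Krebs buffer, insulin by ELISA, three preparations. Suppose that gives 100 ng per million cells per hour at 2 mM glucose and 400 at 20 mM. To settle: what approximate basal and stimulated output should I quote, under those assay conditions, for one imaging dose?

The assay uses unlabelled cells, so applying it to the imaging dose assumes that labelling leaves viability and secretion about the same. Could the iron load spoil that? A 1% dilution gives 62 μg iron oxide per mL, or roughly 45 μg iron per mL, an ordinary concentration for labelling cells overnight. Damage would need substantial free iron driving oxidative stress, or enough particles to disrupt the cytoplasm. Beta cells are sensitive to oxidants, but this magnetite is embedded in cross-linked polymer that cells cannot digest, so little iron should escape. The beads sit in endosomes and lysosomes, and at this loading should leave glucose sensing and granule release largely alone. Counting after the wash also means that any cells lost during labelling won't reduce the dose.

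The stock cells are therefore a reasonable stand-in. They are the same passage and are assayed in capsules, so the effect of alginate on insulin release during the hour is already included. Only scaling by cell number remains: 1.5 × 100 for basal output and 1.5 × 400 for stimulated output.

For one dose of 1.5 million encapsulated cells under these assay conditions, quote **about 150 ng insulin per hour at 2 mM glucose and 600 ng per hour at 20 mM**, a fourfold stimulation.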